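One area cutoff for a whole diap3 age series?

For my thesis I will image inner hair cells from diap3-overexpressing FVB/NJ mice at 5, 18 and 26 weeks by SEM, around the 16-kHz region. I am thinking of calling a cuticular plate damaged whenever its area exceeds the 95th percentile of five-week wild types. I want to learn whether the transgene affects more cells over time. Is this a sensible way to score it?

Best answer: That cutoff may condemn your older wild types too, so you need them at 18 and 26 weeks. In one FVB/NJ colony, wild-type plates are enlarged with a small knob by four months and can overhang supporting cells by six. At four months, SEM area does not separate them from diap3 plates. It isn't settled whether aging or some strain or housing problem is responsible, or whether other colonies behave alike.

Prepare three or more cochleas for each age and genotype, with the same colony, protocol and viewing angle. Report percent enlarged plates and percent fused bundles separately, since only fusion correlates with reduced auditory brainstem response amplitude in these mutants.

Next, test the cutoff blind on older wild types and on young ones not used to set it. If it seldom flags either, carry on. If it often flags young plates, recheck the cutoff and preparation and repeat.

If it often flags just the older ones, cut radial sections at 16 kHz from both genotypes at the same age for transmission EM. Wild-type plates stay homogeneous at six months, whereas young mutant plates are displaced or discontinuous. That contrast isn't established between older groups, so report plate damage there only if you find a difference besides size.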